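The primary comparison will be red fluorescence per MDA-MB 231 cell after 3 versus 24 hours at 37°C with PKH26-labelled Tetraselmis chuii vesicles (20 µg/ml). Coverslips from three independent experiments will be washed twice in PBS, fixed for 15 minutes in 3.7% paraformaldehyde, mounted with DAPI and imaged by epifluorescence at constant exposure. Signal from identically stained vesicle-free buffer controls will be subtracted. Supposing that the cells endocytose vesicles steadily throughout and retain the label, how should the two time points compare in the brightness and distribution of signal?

Cells should be clearly brighter at 24 hours, with sparse cytoplasmic puncta at 3 hours giving way to more numerous, brighter puncta around the nucleus as label collects in late endosomes and lysosomes. PKH26 aggregates could mimic this, but the identically stained buffer control estimates their contribution, which is subtracted. Cell division will dilute the label, but with a doubling time of roughly a day or more, it cannot cancel an eightfold longer uptake period. Surface-bound vesicles may add signal at both times, narrowing the ratio without reversing it. The expected reading therefore holds: severalfold more fluorescence per cell at 24 hours, up to roughly eightfold, with a more perinuclear distribution.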